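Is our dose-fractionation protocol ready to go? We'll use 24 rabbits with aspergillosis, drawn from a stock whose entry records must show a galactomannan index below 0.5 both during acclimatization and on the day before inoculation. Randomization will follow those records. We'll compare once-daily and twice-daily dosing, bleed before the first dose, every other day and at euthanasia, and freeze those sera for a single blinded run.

Putting off an assay until the animals are finished can hide subjects that were unsuitable from the start. With galactomannan, the danger is the uninfected rabbit whose index is persistently high. It looks like a treatment failure, and by the time the tubes are thawed it cannot be replaced.

For that to happen, a rabbit has to be allocated with its starting value unknown. Yours will each have two low results on record, the second just before inoculation, so persistently high animals cannot qualify. The tubes you are freezing only describe what follows, and no enrollment decision waits on them.

Go ahead as written. Code the sera, run them together, and fit the responses against exposure. Keep animals that turn positive after inoculation in the analysis, since that is part of the response you set out to measure.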